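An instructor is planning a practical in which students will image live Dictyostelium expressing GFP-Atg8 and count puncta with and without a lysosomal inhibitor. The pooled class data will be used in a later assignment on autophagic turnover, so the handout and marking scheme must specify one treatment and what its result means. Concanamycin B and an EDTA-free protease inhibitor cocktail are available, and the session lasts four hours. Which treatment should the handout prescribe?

A long session invites a long incubation, since strong accumulation is easy for beginners to see. Wild-type cells alone, however, cannot show that all of the accumulation depends on autophagy. In Dictyostelium expressing GFP-Atg8, 1 μM concanamycin B takes about two hours to clearly block flux. That exposure also mildly changes the puncta count in the atg1 knockout, which cannot form autophagosomes. One hour produces no clear change in the knockout, but no clear block of flux either.

Why should the knockout respond? The drug may disturb other processes, or it may block some turnover of the reporter that does not need Atg1. These are only possibilities, and the choice of treatment does not depend on settling them, because in neither case is the response canonical autophagic flux.

Prepare the practical as follows.

1. Obtain an atg1 knockout carrying the same reporter, and grow it alongside wild type under the conditions the class will use.
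2. Choose a starting treatment. One hour of the cocktail at 2.5 times the manufacturer's recommended concentration roughly doubles wild-type puncta, with almost no accumulation in the knockout. Alternatively, use 1.5 hours of 1 μM concanamycin B, a workable compromise that is not established to leave the knockout unaffected.
3. Pilot more than one exposure time. At each, set up both strains with inhibitor and with vehicle.
4. Count puncta per cell with the same imaging settings and scoring rules throughout, and repeat with independent cultures.
5. For each strain, subtract the vehicle mean from the inhibitor mean. Judge these changes, since a raw count does not show what the drug did.
6. Select an exposure that gives measurable wild-type accumulation before the knockout's change becomes appreciable beside it.

Print that exposure in the handout, have students report their result as relative flux, and hold to the stated time even when the session leaves room for longer.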